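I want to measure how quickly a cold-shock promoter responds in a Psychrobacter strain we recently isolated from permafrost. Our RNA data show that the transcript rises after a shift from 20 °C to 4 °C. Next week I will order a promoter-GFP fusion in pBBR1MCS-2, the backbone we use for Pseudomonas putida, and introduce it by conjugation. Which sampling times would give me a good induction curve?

Your backbone's track record is in Pseudomonas, and pBBR1MCS-2 may not replicate in this Psychrobacter, leaving you no reporter strain to sample. Some laboratories use it successfully and others cannot, so check before ordering.

Start with a mobilizable shuttle carrying a native Psychrobacter replicon, such as pPS-BR. Mate it empty into your isolate alongside plain pBBR1MCS-2. Colonies with only the shuttle implicate replication. Recover intact plasmid and confirm that it persists without selection throughout your planned temperature shift. Then order the fusion in the validated backbone, and choose sampling times from a widely spaced pilot series.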